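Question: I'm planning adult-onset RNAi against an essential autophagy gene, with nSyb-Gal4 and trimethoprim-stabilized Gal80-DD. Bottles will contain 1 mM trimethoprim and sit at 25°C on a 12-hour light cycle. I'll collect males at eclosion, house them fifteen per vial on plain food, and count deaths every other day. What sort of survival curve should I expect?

Best answer: Your clock starts when you lift an inhibition, which presumes that nothing happened while it was in place. But low output is still output, and some outcomes need very little. The archaeon Haloferax offers an example. In stationary cultures, an uninduced promoter can make enough of a self-assembling fluorescent protein to form spots, though dim ones, as often as an induced promoter does, probably because each spot takes so little material.

For you, the background output is hairpin, acting on neurons throughout their development. The curve may well drop early, and you would be tempted to call that rapid adult degeneration, although the flies were already unwell at collection. How early depends on your gene.

Trimethoprim alone doesn't let Gal80-DD fully repress nSyb-Gal4 at 25°C. Keep the 1 mM food, but put experimental and control crosses at 18°C, allowing about three weeks. Switch to plain food and 25°C at eclosion. You should then see normal day-1 climbing, with any decline coming later, whereas an immediate deficit points to leak. High eclosion rates and undetectable reporter won't exclude it, so also stain for accumulated autophagy markers in larvae and day-1 brains. Even with good results, describe developmental knockdown as strongly reduced.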